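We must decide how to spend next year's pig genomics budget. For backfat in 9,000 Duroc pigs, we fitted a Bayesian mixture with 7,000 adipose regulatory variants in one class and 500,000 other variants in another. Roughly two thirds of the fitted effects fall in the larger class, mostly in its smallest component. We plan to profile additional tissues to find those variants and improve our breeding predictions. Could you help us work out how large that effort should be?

Counts like yours arise as the sampler chooses, at each iteration, among correlated variants that explain the phenotype almost equally well. For a faint effect, the larger class supplies many alternatives to the true variant. Two thirds could therefore land outside a complete annotation, yet in other datasets very little strays. Your budget depends on which applies to your herd.

Before ordering assays, generate artificial backfat records for the same 9,000 genotypes at the real heritability. Begin with every causal variant in the adipose class, then relocate 20%, 40%, 60% and 80%. Run replicates through your unchanged model and keep all settings that reproduce your counts by class and component.

If the adipose-only setting survives, the counts alone cannot justify new tissues, though undiscovered variants may exist. If only settings with substantial relocation survive, plan around that range.

For specific targets, sum inclusion probabilities in 50 kb windows and favour well-supported large effects in weak linkage disequilibrium with the adipose set. Since prediction is your goal, also compare validation accuracy against a model without classes.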